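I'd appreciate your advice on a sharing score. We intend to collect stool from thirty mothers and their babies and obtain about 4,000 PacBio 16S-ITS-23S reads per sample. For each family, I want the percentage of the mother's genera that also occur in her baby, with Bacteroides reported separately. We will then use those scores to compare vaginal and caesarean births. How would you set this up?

Normally you would score every zero as unshared, but this technique can overlook an abundant genus that it finds elsewhere, distorting your scores regardless of apparently adequate depth. The evidence is preliminary and differs by lab, so run your own duplicate, end-to-end mock containing Bacteroides and your other targets. If both replicates recover every member at about its expected level, treat zeros for those strains as below 3 divided by the read count. If the mock fails or lacks a genus, write "not detected by this workflow" and leave its sharing unresolved until an independent assay detects it or supports a ceiling.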